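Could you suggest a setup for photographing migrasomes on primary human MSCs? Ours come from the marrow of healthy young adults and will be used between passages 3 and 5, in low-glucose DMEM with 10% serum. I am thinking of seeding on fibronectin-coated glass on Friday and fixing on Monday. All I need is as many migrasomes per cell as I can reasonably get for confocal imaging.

Use poly-L-lysine at 5 µg/cm² on your glass, and fix about 24 hours after seeding. At that point your type of cell has more migrasomes on poly-L-lysine than on fibronectin, and more than on laminins, collagen IV or plain glass. Fibronectin is popular because crawling cells leave the fibres that migrasomes grow on, but MSCs also leave fibres when they pull in an edge while staying put.

Drop the weekend wait. On fibronectin, you would have fewer per cell by Monday and more detached ones. I can't promise that 24 hours is the optimum on poly-L-lysine, but it is when the advantage is known to hold.

The first time, run fibronectin at 5 µg/cm² alongside. Label with fluorescent wheat germ agglutinin, and check the swellings for TSPAN4, with fibronectin as your positive control. Score at least 50 cells on each surface, then do it again with an independent culture. Make poly-L-lysine your imaging routine if it comes out ahead, and stay with fibronectin if it doesn't.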